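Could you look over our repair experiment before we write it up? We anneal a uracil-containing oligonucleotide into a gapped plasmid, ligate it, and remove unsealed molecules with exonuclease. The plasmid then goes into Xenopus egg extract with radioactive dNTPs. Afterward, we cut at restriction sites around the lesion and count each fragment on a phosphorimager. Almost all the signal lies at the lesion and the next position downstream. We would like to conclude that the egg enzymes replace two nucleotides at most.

Such tight labeling can arise because ligation produces relaxed circles, on which egg extract makes few long patches. On negatively supercoiled DNA, expect most patches to exceed two nucleotides. The substrate causes this, so a phosphorimager is as vulnerable as a mass spectrometer.

First, divide your cleaned plasmid. Incubate half with DNA gyrase and ATP for about three hours at 37°C, and mock-treat the remainder. Phenol-extract and precipitate both, then verify supercoiling on a chloroquine or intercalator-free gel. Extract topoisomerases are no reason to skip this.

Repair both uncut preparations together, starting near 150 nM plasmid and 1.5 µg/µl protein. Check completion at around an hour, and try another extract concentration. Compare each fragment's share of the signal, correcting for base composition and remembering that endogenous dNTPs dilute your label.

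Count an upstream fragment separately, because excision can extend 5′, and add a GC-poor downstream sequence, which can lengthen patches. Evidence for the topology effect is limited, so let your paired samples decide. Until then, your conclusion covers only this relaxed substrate.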